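# Maturing a dominant phage clone that fails binding assays

When EETI-II cystine-knot libraries on M13 p8 are panned against Notch2, a clone that enriches early and dominates sequencing can fail both ELISA and SPR, yet yield a submicromolar descendant. On phage it is a real binder, too weak for routine screening. Requiring a positive screen can therefore discard a parent capable of improving a hundredfold or more. This rests on a single case.

Why it dominates is unknown, and abundance is not established as a guide to the best parent. The gain could reflect the maturation strategy, which might serve a confirmed binder equally well. Success is not established for other targets, other scaffolds or clones that do not compete with a known binder.

When your confirmed hits bind at tens of micromolar or worse, the following route is workable, though not proven better than others.

1. Sequence early and late rounds. Look for a clone that rises by about round two and becomes dominant.

2. Pan equal inputs of candidate and unmodified scaffold phage once, with and without target, and titer without amplification. Include a known competitor if available; inhibition suggests overlapping sites, but its absence doesn't exclude binding. Advance the candidate if recovery depends on target and exceeds the scaffold's. Otherwise, set it aside. If you cannot test, advance it provisionally.

3. Replace each non-cysteine position individually with an NNK codon, including loops never randomized. Pool the mutagenic oligos equally. Pan once in solution with 200 nM biotinylated target, then once on solid phase with 20 nM.

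4. Compare each amino acid's frequency at each position before (F0) and after (F1) selection. Score gains as (F1−F0)/(1−F0) and losses as (F1−F0)/F0. Conserved residues may matter for either binding or folding.

5. Guided by these scores, fully randomize untouched loops with NNK in separate p8 libraries. In another, softly randomize the original loops with 70:10:10:10 base mixtures favoring the parent, giving about 50% mutation per residue. Pan for one solution round and three solid-phase rounds.

6. Move about ten top clones to monovalent p3 display, and keep those with ELISA signals more than twice the BSA background.

7. Build two p3 libraries from each: one fully randomizing a secondary loop that showed residue preferences, and one softly randomizing the original loops. Pan for one solution round and four solid-phase rounds.

8. Measure several descendants by SPR as folded synthetic peptides. Expect most to remain micromolar. Binding on phage does not always carry over.

If confirmed hits already approach the affinity you need, mature them as usual. Otherwise, take the candidate and your best confirmed binder through this same route, and choose between their descendants by SPR.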